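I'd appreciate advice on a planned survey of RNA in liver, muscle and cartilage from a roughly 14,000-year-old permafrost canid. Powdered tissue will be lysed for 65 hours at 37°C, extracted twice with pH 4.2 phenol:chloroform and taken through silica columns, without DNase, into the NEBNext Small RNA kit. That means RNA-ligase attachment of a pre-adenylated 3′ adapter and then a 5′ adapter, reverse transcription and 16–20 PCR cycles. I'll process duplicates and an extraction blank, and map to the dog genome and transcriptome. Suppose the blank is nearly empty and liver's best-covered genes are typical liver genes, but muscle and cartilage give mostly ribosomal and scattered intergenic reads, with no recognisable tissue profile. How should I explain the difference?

The obvious reading is that liver retained enough messenger RNA to show its identity, while muscle and cartilage did not. Ribosomal RNA is abundant and structured, so it remains detectable after most messenger fragments are lost. Liver also starts out rich in RNA and dominated by a few highly expressed genes, whereas cartilage has few cells.

Without DNase, could the reads instead be ancient DNA? It would have to pass two acid phenol extractions, which remove most DNA, and then adapter ligation that strongly favours RNA. The results also argue against it. Genomic DNA is essentially the same in all three tissues, so it could not single out liver genes, and ribosomal genes make up far too little of the genome to dominate a DNA-derived library. Trace DNA could supply some intergenic reads, as could short microbial fragments mapping by chance, but such background becomes conspicuous when little messenger RNA remains.

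With the blank nearly empty, the first reading holds. Provided duplicates agree, report tissue-specific RNA surviving in liver, and too little recoverable messenger RNA to profile muscle or cartilage.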